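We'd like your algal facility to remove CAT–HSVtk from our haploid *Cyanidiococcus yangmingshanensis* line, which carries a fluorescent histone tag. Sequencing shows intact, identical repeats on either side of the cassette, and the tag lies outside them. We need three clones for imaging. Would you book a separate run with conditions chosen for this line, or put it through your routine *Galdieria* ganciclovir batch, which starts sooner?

Losing the tag along with the marker is the obvious fear, but excision leaves sequence outside the repeats in place.

Our concern is that a shared batch treats two genera as though they had one drug response. A lethal treatment for one host may be a mild handicap for another with the same marker, and mildly handicapped cells easily outnumber rare variants.

That is the case for your line. Ganciclovir clears marked *Galdieria*, whereas CAT–HSVtk *Cyanidiococcus* keeps dividing in it, for reasons not established. The earlier batch would probably return three fluorescent clones that all retained the cassette.

We'll book the separate run and use 5-fluoro-2′-deoxyuridine (5-FdU) in chloramphenicol-free MA. The working dose is 10 µg/mL, which we'll bracket with 5 and 20 because the line is new to us. Please send wild type too, so that we can grow both with and without the drug. On day 7 we expect most treated marked cells to be dead and wild type to survive. Outgrowth should follow at about day 21. Allow further time for cloning, PCR across and within the cassette, and a test that chloramphenicol sensitivity is back.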